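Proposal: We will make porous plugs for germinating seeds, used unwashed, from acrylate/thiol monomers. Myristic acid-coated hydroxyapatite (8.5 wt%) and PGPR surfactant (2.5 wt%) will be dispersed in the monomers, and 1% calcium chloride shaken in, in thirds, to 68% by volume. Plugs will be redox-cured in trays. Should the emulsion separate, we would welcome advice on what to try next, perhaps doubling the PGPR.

Review: The plan combines two stabilizers before there are any droplets, and the fallback assumes that their effects add up. Yet a solid holds an interface only if both liquids wet it suitably, and anything that adsorbs on it beforehand may upset that balance.

Premixed PGPR can prevent this emulsion from stabilizing, probably for that reason. Reading separation as a shortage would put more surfactant next to your seedlings, perhaps needlessly.

Change the timing before the dose. Disperse the particles without PGPR and shake in two thirds of the water. Then add the PGPR, diluted with an equal mass of the formulation's thiol, and shake in the remainder. Resist postponing it until the emulsion is finished, which preserves stability but can leave sealed pores that would carry no water to a seed. Nor would I switch to a centrifugal mixer, which may not emulsify this system. Since the benefit hasn't appeared in every laboratory, please include all three timings at 2.5 wt%, recording separation and checking fractured plugs for windows by electron microscopy.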